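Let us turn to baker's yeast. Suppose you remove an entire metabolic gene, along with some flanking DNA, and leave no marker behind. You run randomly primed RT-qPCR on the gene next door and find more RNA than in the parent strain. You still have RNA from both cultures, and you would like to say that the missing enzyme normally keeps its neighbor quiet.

Your PCR cannot tell where that RNA began. You may have removed terminators on either strand while sparing a promoter nobody annotated. Its transcript can now run into the neighbor, even if the two genes point apart. So sequence both samples with a stranded protocol, and plot each strand through both flanking genes, magnifying the gaps. Look for RNA that normally stops within the deleted stretch but now carries on. We don't know how common this is. If you see it, report an effect of this allele and leave regulation open.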